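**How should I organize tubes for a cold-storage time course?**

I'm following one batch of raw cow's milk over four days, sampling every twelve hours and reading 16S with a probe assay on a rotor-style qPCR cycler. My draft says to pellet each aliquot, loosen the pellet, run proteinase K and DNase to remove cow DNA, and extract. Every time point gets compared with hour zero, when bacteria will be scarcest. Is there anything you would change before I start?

**Accepted answer**

Put EDTA into each aliquot before it ever enters the centrifuge. At each time point, withdraw 45 mL and mix in 3 mL of 0.5 M EDTA (pH 8.0) plus 2 mL TE. Then spin for 20 minutes at 13,000 × g and 4 °C. Leave the stored batch untreated, since EDTA can affect growth.

Your draft would bury the cells in clotted casein. A quick EDTA soak at that stage sounds like the same chemistry, but expect it to leave you with only a quarter to a third of the signal, which means Ct values nearly two cycles later. The likely culprit is casein interfering with your proteinase K step. All this happens during preparation, so a probe or a different cycler cannot be counted on to rescue it.

Use the same order all week, or a handling change could pass for growth.

The evidence is narrow, and whether the gain lies in recovery or amplification is unsettled. You can check beforehand by preparing one milk both ways in replicate and running dilutions alongside blanks.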